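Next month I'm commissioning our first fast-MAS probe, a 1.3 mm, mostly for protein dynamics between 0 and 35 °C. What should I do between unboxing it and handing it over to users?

I'd allow about two weeks and put most of the effort into temperature calibration. Friction at 60 kHz can add 30 to 50 K, so reaching a true 0 °C is likely to be your hardest requirement. Check now that your chiller and gas supply can manage it, with a dew point well below the coldest gas temperature, and order spare rotors, caps and packing tools.

On arrival, photograph everything, check the shock indicators and read the limits for power, temperature and speed. Spin a KBr rotor up in stages, logging bearing and drive pressures, then hold it at full speed overnight. Run the vendor's acceptance tests before signing off or risking a protein.

Set the angle on KBr, shim and reference on adamantane, and calibrate pulses on every channel. Check power linearity and RF homogeneity, especially across the spin-lock fields people will use for R1rho, and record the empty-rotor background.

Next, map sample temperature against set point at each speed you'll offer, perhaps 40, 50 and 60 kHz, with fixed gas flows. Take five or so points, waiting ten minutes at each. Measure both the 79Br shift of KBr (-0.025 ppm/K, anchored at slow spinning) and its T1. Measure the slope as well as the offset, because the sample may move less than the set point. T1 is only weakly sensitive here, and can disagree with the shift by several kelvin or more and overstate the span even while tracking the set points, which would distort activation energies. This may not happen in every probe, so check yours against buffer and DSS, where water moves about -0.01 ppm/K, or neat methanol in a sealed rotor. Adopt that proton scale if a second method supports its span within 1 to 2 K, and don't average in an outlier. If 0 °C is out of reach, offer a slower speed for cold work.

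Finish with a robust labelled protein such as GB1 or SH3. Record an hNH spectrum, 15N R1 and R1rho as benchmarks, and check RF heating with the longest spin lock at realistic salt. Weigh the rotor before and after an overnight run to test the seals.

Give users one page of power limits, temperature curves (naming the thermometer used) and spin-up and spin-down procedures, including reducing the cooling as they slow down so samples don't freeze. Have them practise packing on dummy samples, inspect caps under a microscope and put DSS in every sample.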